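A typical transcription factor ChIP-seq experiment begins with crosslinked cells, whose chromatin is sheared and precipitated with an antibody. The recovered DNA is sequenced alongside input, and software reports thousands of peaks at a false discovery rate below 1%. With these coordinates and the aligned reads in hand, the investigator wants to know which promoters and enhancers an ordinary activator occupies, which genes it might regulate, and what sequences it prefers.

Reads accumulate both where the factor was bound and where DNA was recovered for other reasons. The false discovery rate concerns sampling against input, so it cannot say how many peaks will validate.

Most activators bind accessible DNA, a small fraction of the genome, whereas spurious peaks have no such restriction. Peaks in closed chromatin are therefore largely suspect, and they can make up a quarter or more of the list. Because promoters are commonly open, these peaks mostly masquerade as distal enhancers. The procedure follows from this.

1. Remove routine artifacts and obtain DNase-sensitive regions for the same or a closely related cell type.
2. Reduce each peak to its most enriched window of about 250 bp. **Keep it only if that window directly overlaps an accessible region.** Save the others, and treat all factors being compared alike.
3. Confirm that overlap far exceeds that of 1,000 size-matched random sets drawn from input read positions.
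4. Count losses separately for promoter peaks, centered within about 500 bp of a transcription start site, and distal peaks. Heavy loss may signal a weak antibody or mismatched map.
5. Randomly select 10 to 15 regions each from kept peaks, dropped peaks, and open regions without peaks. Run qPCR on two independent ChIPs, dividing each input-normalized level by the mean of two negative control regions. Twofold or more counts as bound, and only kept peaks should commonly pass.
6. Check that dropped peaks have markedly fewer motifs, active histone marks, and partner overlaps. If they resemble kept peaks or often validate, reconsider the map or filter.
7. Search promoter and distal sites separately for motifs, since variants can differ.

The argument fails for pioneer factors, heterochromatin proteins, and chromatin remodeled relative to the map. Some real sites will be lost, and validation with the same antibody cannot exclude cross-reactivity. Direct evidence is limited, and deep, reproducibility-filtered data may gain less, which step 5 lets you judge.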